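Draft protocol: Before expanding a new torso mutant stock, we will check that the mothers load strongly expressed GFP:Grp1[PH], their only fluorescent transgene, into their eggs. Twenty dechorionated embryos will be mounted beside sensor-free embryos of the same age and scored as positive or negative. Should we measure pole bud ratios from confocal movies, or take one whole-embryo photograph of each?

Comments: Yolk autofluorescence is covered by the sensor-free neighbours. Viewing a plentiful probe without its upstream signal can mislead when its distribution is taken to report activity. Without Torso, this one stays polar and may spread, possibly on other lipids, so comparing PIP3 requires bud ratios aligned on mitosis.

Your embryos may well show that pattern, but you are asking only whether GFP is present. Fluorescence above the control answers that wherever the protein sits, so choose the photographs.

1. Photograph both groups at the same exposure.
2. Score embryos clearly brighter than the controls as positive, whatever their pattern.
3. Expand the stock once loading is confirmed.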